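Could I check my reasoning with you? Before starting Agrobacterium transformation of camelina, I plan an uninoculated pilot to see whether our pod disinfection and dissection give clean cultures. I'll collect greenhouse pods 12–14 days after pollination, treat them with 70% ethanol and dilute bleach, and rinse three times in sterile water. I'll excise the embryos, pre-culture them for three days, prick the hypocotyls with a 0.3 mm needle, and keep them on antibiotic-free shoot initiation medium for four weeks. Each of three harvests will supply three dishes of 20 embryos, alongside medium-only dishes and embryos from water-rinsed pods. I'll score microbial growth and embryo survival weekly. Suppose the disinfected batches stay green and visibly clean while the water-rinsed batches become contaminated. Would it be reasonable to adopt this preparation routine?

Your pilot asks whether this routine yields living, visibly clean explants, so the useful test is whether anything could produce that outcome misleadingly.

One candidate is bleach carryover suppressing microbes in the dishes. You are treating intact pods, rinsing three times and then removing the embryos from their surrounding tissues, so very little should reach the medium. Hypochlorite is also quickly consumed by organic matter, and a dose that suppressed growth for four weeks would hardly leave immature embryos green. With no antibiotics present, there is little else to conceal contamination.

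Another is that bacteria inside the tissue might escape disinfection and emerge only after wounding. Your pilot includes the needle prick and four further weeks of culture, which gives them a fair opportunity to appear. Slow or unculturable endophytes could remain, but you need usable cultures rather than proof of absolute sterility.

Embryos within undamaged pods are often clean already, so disinfection could receive undeserved credit. In the outcome you describe, however, the water-rinsed batches become contaminated, showing that microbes do reach the cultures without treatment. The medium-only dishes help exclude the medium as their source, and three harvests make one unusually clean collection an unlikely explanation.

Finally, green embryos are not necessarily competent for transformation, and Agrobacterium may later cause browning or overgrowth. Those problems concern inoculation, selection and regeneration, which you are not claiming to have validated. For the present decision, survival through dissection, wounding and prolonged culture is reasonable evidence that the preparation is tolerable at the embryo age you intend to use.

Yes, on those results I would adopt the routine as planned. I am fairly confident that the risk of its concealing a contamination or survival problem is low, because the pilot reproduces the relevant handling under conditions in which either should become visible.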